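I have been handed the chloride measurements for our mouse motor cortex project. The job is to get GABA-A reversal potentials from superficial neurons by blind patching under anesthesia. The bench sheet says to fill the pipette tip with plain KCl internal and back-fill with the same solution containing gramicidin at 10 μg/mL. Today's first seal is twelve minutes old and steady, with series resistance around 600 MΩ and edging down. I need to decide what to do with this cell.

I will keep the seal and allow the usual 30–60 minutes for access to develop.

There is a preparation in which I would already have withdrawn. When warm, freshly mixed gramicidin at 80 μg/mL meets a cortical neuron from the moment of sealing, good patches open in roughly 10 minutes. Any left above 100 MΩ are said never to come good, and sitting with one throws away 20–50 minutes.

My pipette is filled differently. Its tip started with no gramicidin, so the drug has to diffuse down to the membrane, and the supply behind it is only an eighth as concentrated. A high reading at twelve minutes is what I should expect from that fill. Quitting now could discard a perfectly good cell.

So I will carry on with small test pulses, watch the seal, and begin once series resistance settles below 100 MΩ. As always, I will look out for a sudden, lasting jump of the reversal potential toward 0 mV, which would mean that the membrane had ruptured.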